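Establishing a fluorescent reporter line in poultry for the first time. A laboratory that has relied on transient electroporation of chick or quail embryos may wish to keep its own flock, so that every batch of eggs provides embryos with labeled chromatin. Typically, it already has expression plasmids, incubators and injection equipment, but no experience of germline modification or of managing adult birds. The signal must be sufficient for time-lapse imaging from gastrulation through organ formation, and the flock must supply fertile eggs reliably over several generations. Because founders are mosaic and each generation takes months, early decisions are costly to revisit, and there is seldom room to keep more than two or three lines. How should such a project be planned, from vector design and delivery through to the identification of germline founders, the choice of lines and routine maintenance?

The most practical route is lentiviral transgenesis in Japanese quail, which mature in six to eight weeks, provided an existing reporter line cannot be imported. If chicken is essential, transposon modification of cultured primordial germ cells is best done with an experienced collaborator.

1. Secure approvals and practice hatching windowed eggs and rearing birds, since survival is often the bottleneck.
2. Use H2B-mCherry or H2B-GFP under a moderate ubiquitous promoter such as PGK or ubiquitin C, checking the construct by electroporation. Be cautious about reusing a CAG cassette, since pigs carrying CAG-driven H2B-GFP can develop neurodegeneration months after birth, probably from excess fusion protein. This may not apply to birds.
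3. Inject about 1 µl of VSV-G pseudotyped virus, at 10⁸ to 10⁹ infectious units/ml, beneath the unincubated blastoderm of 100 to 200 eggs. Without virus facilities, inject Tol2 and transposase plasmids with lipofection reagent into the bloodstream around stages HH14 to 16.
4. Prioritize males by semen PCR, outcross them and screen at least 100 offspring each, since transmission may be around 1%.
5. Keep two or three independent, single-insertion lines, chosen by imaging G2 embryos from gastrulation through organogenesis. Uniform signal, normal development, adult health and fertility matter more than peak brightness.
6. Maintain one male per two or three females on 14 to 16 hours of light. Replace breeders about every six months, outcross regularly and recheck expression and adult gait each generation.

Allow 12 to 18 months. Once available, healthy homozygous males crossed to wild-type hens give entirely labeled batches.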